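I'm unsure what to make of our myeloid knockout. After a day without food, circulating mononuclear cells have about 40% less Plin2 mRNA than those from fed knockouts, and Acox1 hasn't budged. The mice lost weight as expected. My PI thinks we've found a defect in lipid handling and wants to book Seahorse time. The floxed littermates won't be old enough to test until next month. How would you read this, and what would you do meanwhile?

I wouldn't call it a defect yet. Even in normal mouse mononuclear cells, a 24-hour fast can lower Plin2 and leave other PPARα targets flat. This varies between labs, so check it in your floxed controls. Fasting also depletes circulating monocytes, which alone could lower bulk Plin2. I'd hold off on Seahorse and do the following:

1. Run Srebf1, Insig1 and Scd1 on your existing cDNA to confirm the cells responded. All three should drop as falling insulin turns down SREBP-1. Add Csf1r and Ccr2, and check reference stability. If Plin2 tracks those two markers, suspect cell composition.

2. Confirm deletion in sorted monocytes, since most mononuclear cells are untargeted lymphocytes.

3. Fast wild-type mice matched for background, age and sex. The same pattern would argue against a defect.

4. Plan both genotypes, fed and fasted, side by side next month, with ketones, flow counts and sorted monocyte RNA. A genotype by fasting interaction in monocytes would justify Seahorse.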